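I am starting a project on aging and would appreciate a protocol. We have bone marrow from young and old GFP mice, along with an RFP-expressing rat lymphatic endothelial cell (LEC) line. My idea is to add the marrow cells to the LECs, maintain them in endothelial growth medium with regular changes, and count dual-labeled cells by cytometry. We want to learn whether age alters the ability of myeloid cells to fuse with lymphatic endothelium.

The usual instinct is to keep primary co-cultures well fed, but serum-rich medium can almost eliminate fusion, making both ages look equally inactive. Your endothelial medium is untested in this assay, though it would probably suppress fusion too. With differentiated marrow and serum withdrawal, expect something like one labeled LEC in ten to be double-positive.

1. Differentiate the marrow, since fresh cells fuse poorly. Give three days of CSF-1, followed by three days of CSF-1 plus either IL-4 or IL-10, all at 10 ng/mL.
2. Combine these cells 1:1 with LECs in DMEM with 10% FBS, densely enough to touch, and leave them overnight. Prepare matching imaging slides coated with 0.2% gelatin.
3. Remove the serum with three washes of calcium- and magnesium-free DPBS. Replace it with low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free BSA and no serum or endothelial growth factors. This decisive change marks day zero.
4. Maintain those conditions until day five, taking replicate wells daily. No feeding interval is established. Should the medium become acidic, exchange an equal portion for fresh BSA medium across all starved wells.
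5. For each mouse, report 100 × GFP/RFP double-positive cells / total RFP-positive cells within the live, single-cell gate.

For both ages, retain negative-control wells in 10% FBS and mix separately grown cells at harvest to define background. Measure the viability of each cell type starved alone as well. Dying LECs get engulfed, so an age difference in phagocytosis could pass for a difference in fusion. Use the slides to confirm that both fluorophores fill cells with more than one intact nucleus.

The evidence extends to only one rat LEC line, so begin with a small pilot, including your endothelial medium if you wish. The final comparison will tell you about capacity under stress, without showing how often fusion occurs in an aging mouse.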